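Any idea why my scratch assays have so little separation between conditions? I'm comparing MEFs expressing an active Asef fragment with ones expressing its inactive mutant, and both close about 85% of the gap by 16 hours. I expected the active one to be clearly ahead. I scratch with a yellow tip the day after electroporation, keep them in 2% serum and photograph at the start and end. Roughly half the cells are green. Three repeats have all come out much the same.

Most likely your endpoint is too late. MEFs migrate well anyway, and at 85% closure an early lead may have vanished. The untransfected half also dilutes any difference.

Next time, image marked positions at 0, 4, 8 and 12 hours in 0.5% serum, using culture inserts for consistent gaps if available. Better still, film every 10 minutes and track 30 to 50 green edge cells per condition for speed and persistence, with their non-green neighbours as internal controls. For bulk closure, sort green cells first.

If the green cells still match, check Rac1/Cdc42 activation and include GFP alone. Active Asef could be causing protrusion in all directions without faster advance, so compare dim and bright cells, and try sparse cell tracking on fibronectin.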